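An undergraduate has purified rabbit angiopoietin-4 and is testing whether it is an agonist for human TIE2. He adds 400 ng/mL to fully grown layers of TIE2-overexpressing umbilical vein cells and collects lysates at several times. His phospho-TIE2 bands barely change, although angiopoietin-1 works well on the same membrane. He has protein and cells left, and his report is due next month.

**1. Which measurement should decide his answer?**

He should measure phospho-TIE2 relative to total TIE2 where neighboring cells touch. He treats confluent coverslips for an hour with several doses, plus vehicle, angiopoietin-1 and angiopoietin-2 controls, then fixes and co-stains for phospho-Tyr992 and total receptor. Using identically acquired, unsaturated images, he marks several hundred random contacts per condition with the phospho signal switched off. He subtracts background from both channels and divides, which distinguishes activation from accumulation.

**2. Why are his time course and positive control insufficient?**

Every lysate blends any activated junctional spots with a much larger amount of unresponsive receptor, whenever it is collected. Tripling a tenth of the starting signal would lift the band by only 20%. Angiopoietin-1 is strong enough to show through that dilution, but a weak ligand may not be.

**3. What may he conclude afterward?**

If the ratio reliably exceeds vehicle in three or more independent experiments, and knockdown confirms staining specificity, he can report weak agonism localized to junctions. If it stays flat while the controls work, he can report inactivity for those cells, doses and that preparation.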